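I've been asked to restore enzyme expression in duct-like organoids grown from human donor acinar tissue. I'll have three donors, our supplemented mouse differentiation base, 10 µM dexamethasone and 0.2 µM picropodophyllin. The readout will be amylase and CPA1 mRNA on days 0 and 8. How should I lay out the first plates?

I shouldn't assume longer treatment is better. Expanded mouse acinar organoids induce these transcripts strongly when both drugs stop on day 4, but not when they stay. That isn't established for human cells, so I'll split each donor's preparation into base alone, four days on then four off, and eight days on, matching vehicle, feeding and supplements. This will rank the schedules without explaining any difference. If neither treatment beats base, I'll check passage, expansion medium, genotype and drug activity. Otherwise, I'll adopt withdrawal if it wins and keep continuous dosing if that does at least as well.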